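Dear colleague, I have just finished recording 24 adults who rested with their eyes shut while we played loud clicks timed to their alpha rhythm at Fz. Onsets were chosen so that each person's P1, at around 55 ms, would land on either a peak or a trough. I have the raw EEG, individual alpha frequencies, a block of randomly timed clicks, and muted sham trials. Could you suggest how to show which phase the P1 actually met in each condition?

Each of your trials contains ongoing alpha plus a response to the click. A zero-phase filter blends roughly 200 ms of past and future, so large waves after P1 can pull both conditions toward one angle. Conditions that are opposite at onset may then look only a few tens of degrees apart at P1. Good onset phases do not exclude this, and it does not mean you missed your targets.

Use the endpoint-corrected Hilbert transform instead:

1. Cut raw windows ending at onset and at each person's P1 latency.
2. Fourier transform each, zeroing negative frequencies and doubling positive ones.
3. Multiply by the complex response of a causal band-pass spanning 0.75 to 1.25 times that person's alpha frequency.
4. Invert and keep the last sample's angle.

Judge targeting from the onset values, and report the P1 values, expecting nearly opposite means. Because the filter lags, they show where alpha was heading and cannot prove it continued undisturbed.

Leakage is the probable explanation for such convergence, but it is unproven. Add your average random-click response to the shams and run both analyses. Zero-phase convergence there requires no reset.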